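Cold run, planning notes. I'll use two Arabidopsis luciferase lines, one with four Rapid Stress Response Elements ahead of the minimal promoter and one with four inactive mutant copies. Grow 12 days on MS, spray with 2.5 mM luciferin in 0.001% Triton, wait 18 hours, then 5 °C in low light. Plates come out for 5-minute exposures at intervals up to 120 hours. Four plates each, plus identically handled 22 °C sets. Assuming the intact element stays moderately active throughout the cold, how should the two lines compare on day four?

I start with what makes the light: an active element keeps supplying luciferase, while the mutant copies leave only minimal-promoter expression. The question is whether the readout still reflects that difference on day four.

My first worry is the single luciferin spray, which will be nearly five days old by then. Substrate can decline, and that would dim the later images. To erase the comparison, though, it would have to fall far enough to put the intact line at camera background. Luciferin is reasonably persistent on plates, reporter turnover consumes little of a 2.5 mM application, and cold and low light should slow its loss. Both lines receive the same dose, so I expect some fading at most, with their order preserved.

Next I wonder about temperature. Cold slows the luciferase reaction and changes protein turnover, and the plates begin to warm when they come out. That can shift brightness appreciably, so the 5 °C to 22 °C ratio is not a pure measure of transcription. However, the two cold lines make the same enzyme and warm in the same way, so this should scale both signals similarly.

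Moving the plates could also stimulate this stress-responsive element. Five minutes is too short to make much new luciferase, so any effect would mainly carry over from earlier handling. The identically handled 22 °C plates check for the mechanical part, although they do not experience the brief rewarming. That could add to the intact line's signal, but would not reverse the comparison.

On day four, I expect the intact-element line to remain clearly brighter than the mutant line, which should stay near its low baseline. The intact signal may be well below its early peak, and I would not read that decline alone as the element switching off.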